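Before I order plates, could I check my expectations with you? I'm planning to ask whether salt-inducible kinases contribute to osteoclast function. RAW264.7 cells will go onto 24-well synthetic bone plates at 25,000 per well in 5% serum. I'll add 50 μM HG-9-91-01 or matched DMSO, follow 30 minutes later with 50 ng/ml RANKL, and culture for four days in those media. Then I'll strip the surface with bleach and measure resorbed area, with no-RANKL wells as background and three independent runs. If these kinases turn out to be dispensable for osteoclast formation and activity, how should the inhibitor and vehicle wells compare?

Equal resorption would follow from dispensable kinases only if the compound affected nothing else that osteoclasts need. HG-9-91-01 inhibits salt-inducible kinases at low nanomolar concentrations in enzyme assays and is usually used on cells at roughly 0.1 to 1 μM. The proposed 50 μM is about fifty to five hundred times that, and binding to 5% serum is unlikely to absorb such an excess.

The first risk is inhibition of other kinases. The compound also potently inhibits Src-family and several other tyrosine kinases. Osteoclasts need Src to organise their sealing zone and ruffled border, so even living, multinucleated cells could fail to resorb. At 50 μM, substantial inhibition of these targets is expected.

The second is toxicity. RAW264.7 cells must survive, multiply and fuse before they resorb, and four days of broad kinase inhibition will probably leave far fewer of them. Matched DMSO controls only for the solvent, and the no-RANKL wells would resorb almost nothing whether alive or dead. Bleaching then removes the evidence of cell loss.

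The inhibitor wells should therefore show much less resorption than vehicle, probably close to background, even if salt-inducible kinases are dispensable. A better design would titrate from about 10 nM to 1 μM, with viability and TRAP-positive multinucleated cells counted in parallel wells, and target engagement confirmed by loss of HDAC4/5 or CRTC3 phosphorylation. Since Src inhibition can persist at these lower doses, any reduction would still need genetic confirmation before being attributed to salt-inducible kinases.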